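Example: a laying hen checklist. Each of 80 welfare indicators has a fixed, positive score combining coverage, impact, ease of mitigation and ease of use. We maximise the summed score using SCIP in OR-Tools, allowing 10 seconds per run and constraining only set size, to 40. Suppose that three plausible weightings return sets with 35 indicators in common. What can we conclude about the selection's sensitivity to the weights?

If this conclusion turned out wrong despite tidy output, I would first suspect that the solver had stopped early and returned a valid but inferior set. There are roughly 10^23 ways to choose 40 indicators from 80, which sounds formidable for ten seconds. But the scores are fixed and additive, and size is the only constraint, so the optimum is simply the 40 highest scores. The linear relaxation already has an integer optimum, and SCIP should finish in a fraction of a second. I can dismiss the time limit, and sorting the scores would confirm the answer.

Next I would wonder about ties at the cutoff, since an optimal solution doesn't reveal whether another was equally good. Coarse ratings could produce a few arbitrary swaps, or some agreement through consistent tie-breaking. It would take a large tied block to alter the overall picture, and the scores around rank 40 would show that immediately.

Finally, three nearly identical weightings would agree almost automatically. I have no reason to assume that of three chosen as plausible alternatives, but they do set the scope of the claim.

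I would conclude that the selection is fairly insensitive to the weightings tested. A core of 35 indicators, or 87.5% of each checklist, survives all three, and any two lists differ by at most five substitutions. The remaining places are contested by between 8 and 15 indicators, which is where I would spend expert judgement. Substantially different priorities could still change more of the list.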